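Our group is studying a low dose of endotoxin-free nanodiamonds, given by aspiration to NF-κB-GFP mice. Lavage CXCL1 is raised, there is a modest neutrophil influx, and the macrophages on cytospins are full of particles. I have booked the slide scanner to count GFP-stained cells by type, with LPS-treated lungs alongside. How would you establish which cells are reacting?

Counting stained cells is the standard choice, but it could score every population as negative despite your inflammation. Weak activation may escape a stain that detects LPS easily. Evidence across reporter lines and doses is thin, so try a few slides, but base your answer on target gene expression in isolated fractions.

First locate the peak with whole-lung qPCR and lavage measurements. At that time, collect at least four independent preparations per treatment, including vehicle and LPS. Take macrophages at 3 and 6 hours too. Purify them by sorting or two hours of adherence, since neutrophils carry Tnf and Il1b transcripts. From dispase digests, recover leukocytes and fibroblast-depleted CD45-negative epithelium, and verify purity.

Run qPCR for Nfkbia, Nfkbiz, Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b and Nos2. Using Actb and Hprt as references, report abundance as 2^(−ΔCt) and induction over the matching vehicle fraction as 2^(−ΔΔCt).

Repeatable induction of several genes identifies a responder, whatever the scanner shows. Uptake does not, so loaded macrophages that stay flat throughout, yet react to LPS, have no detectable response.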